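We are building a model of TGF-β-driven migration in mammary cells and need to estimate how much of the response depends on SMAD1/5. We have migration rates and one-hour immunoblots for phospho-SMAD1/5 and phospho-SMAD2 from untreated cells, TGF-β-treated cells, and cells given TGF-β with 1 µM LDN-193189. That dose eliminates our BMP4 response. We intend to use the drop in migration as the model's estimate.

The drop can represent dependence on SMAD1/5 only if that branch is off and SMAD2/3 still works. The required treatment follows from how the bands arise.

1. Write the normalized phospho-SMAD1/5 intensity as U without ligand and T with TGF-β. The induced signal, T − U, arises because TGFBR1 activates ACVR1, which phosphorylates SMAD1/5.

2. Call the intensity with ligand and inhibitor I. The surviving fraction is then R = (I − U) / (T − U). Measure it at the peak, usually near one hour, because the signal often fades by itself.

3. Your estimate assumes that R is zero. LDN-193189 achieves this for BMP4, but leaves R above zero for TGF-β. Possibly, inhibited ACVR1 still docks SMAD1/5 where TGFBR1 can phosphorylate it weakly. This mechanism is unproven, and the remainder has no established size, so calculate it from your blots.

4. The surviving signal may sustain migration, making the branch seem less important. Dividing the drop by 1 − R cannot reliably repair this, since migration need not be proportional to phosphorylation. The remainder must be removed experimentally.

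5. SMAD1/5 phosphorylation is more sensitive to TGFBR1 inhibition than SMAD2 phosphorylation is. Therefore, add 0.125–0.25 µM SB-431542 to the 1 µM LDN-193189. Include vehicle, each drug alone, and 10 µM SB-431542 as a control that blocks both branches.

6. Compute R for both phosphoproteins. Select the lowest dose giving about zero for SMAD1/5 and close to one for SMAD2. ID1 and ID3 induction should plunge. If JUNB induction also falls, reduce the SB-431542.

7. Remeasure migration under that treatment. Estimate the dependent share as 1 − (TGF-β-induced increase with both drugs) / (TGF-β-induced increase with vehicle), using matched controls without ligand. Where feasible, check it in cells lacking both SMAD1 and SMAD5 before fixing the parameter.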